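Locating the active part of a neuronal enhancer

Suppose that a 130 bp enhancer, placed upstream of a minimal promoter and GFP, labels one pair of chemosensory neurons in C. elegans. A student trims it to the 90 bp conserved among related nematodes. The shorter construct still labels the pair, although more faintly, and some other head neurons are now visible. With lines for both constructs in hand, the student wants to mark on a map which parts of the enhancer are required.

The extra neurons and fainter signal show that trimming has changed how the element behaves. Enhancers can pack activating and repressing sites together, so this core may reach the target through broad activity that the intact element controls differently. Deletion also creates different spacing and junctions from substitution. A core that works alone can even be silent between mutated flanks, so the ends cannot yet be marked dispensable.

Keep the 130 bp fragment as the reference. Delete the left flank, the right flank and both, then make the three matching substitutions at constant length. Score the target pair and other cells separately. Test the core reversed, split it and mutate it in blocks to seek opposing activities, and repeat informative mutations in the reference.

If deletion and substitution disagree, try a second replacement sequence and intermediate native truncations. An accidentally created repressor site is less likely if each flank's substitution silences expression separately. Confirm silence in several independent, marker-positive lines alongside the reference, and label each requirement on the map with the context tested.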